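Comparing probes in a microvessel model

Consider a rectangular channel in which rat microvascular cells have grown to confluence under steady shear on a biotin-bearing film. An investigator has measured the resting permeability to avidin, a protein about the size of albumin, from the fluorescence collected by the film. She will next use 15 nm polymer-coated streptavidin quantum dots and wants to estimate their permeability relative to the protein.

Fluorescence builds up wherever tracer reaches the film, whichever way it arrived. Avidin arrives through slender intercellular clefts. The dots appear to arrive through the cells themselves, escaping the sieve and using much more surface. Size comparisons fail across such different routes.

She should therefore multiply avidin's permeability by roughly four, although diameter alone would suggest dividing it. This estimate is provisional and should not be extended to other coatings or intact vessels. To check it, she should look for deposits across cell bodies and treat the value as apparent until they persist after cell removal.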